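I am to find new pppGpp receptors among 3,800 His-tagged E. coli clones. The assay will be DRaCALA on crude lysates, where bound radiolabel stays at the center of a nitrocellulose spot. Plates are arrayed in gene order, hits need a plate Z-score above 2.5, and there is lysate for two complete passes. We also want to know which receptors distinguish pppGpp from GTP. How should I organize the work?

Whatever I do first will decide which candidates are ever examined again. A threshold suited to obvious positives makes its mistakes mostly among the unobtrusive ones, and later tests cannot recover what it has discarded. Genome analysts meet this when they demand a minimum length for the DNA that a mobile element carries along with it. Real but tiny passengers never get counted.

My equivalent of a tiny passenger is a selective receptor with a modest signal. The host's GTP-binding proteins also capture pppGpp, and overexpressed ones probably stretch the plate's standard deviation. A receptor could land just under 2.5, and if I tested competition only on hits, I would never return to it.

So GTP belongs in the search itself. I can't predict how many receptors it will add, but the comparison is affordable. I'll pilot empty vector, a known selective binder and a GTPase, checking that competitor lowers background while sparing the selective signal. Then every clone gets one pass without competitor and one with 100 µM unlabeled GTP. I'll score each plate within its own condition and purify anything above 2.5 in either pass.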